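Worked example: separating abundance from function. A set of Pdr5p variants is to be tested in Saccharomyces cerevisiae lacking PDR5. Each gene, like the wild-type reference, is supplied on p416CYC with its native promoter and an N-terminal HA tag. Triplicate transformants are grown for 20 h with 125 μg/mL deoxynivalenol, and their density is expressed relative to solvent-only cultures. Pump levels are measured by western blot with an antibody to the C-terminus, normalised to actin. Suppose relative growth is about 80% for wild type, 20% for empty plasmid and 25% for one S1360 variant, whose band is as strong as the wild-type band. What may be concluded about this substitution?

The obvious reading is that the variant is made in normal amounts but protects poorly against deoxynivalenol. Wild-type Pdr5p raises relative growth by 60 percentage points over the empty plasmid, and the variant raises it by only 5. It therefore retains roughly a tenth of the protection, which triplicates may not distinguish from none. Growth is not linear in pumping, so that fraction is not a transport rate.

What could undo this reading is a blot that misrepresents the pump available. An altered epitope could change the signal, but residue 1360 lies in a transmembrane helix well away from the C-terminus, and both proteins carry the same tag and use the same promoter and vector. The blot also counts protein throughout the cell, so a variant trapped in the endoplasmic reticulum would contribute to the band without exporting anything. However, misfolded membrane proteins held there are usually degraded, giving a weaker band. A full-strength band makes this less likely, and even a trafficking defect would be a failure of the protein that is present. Localisation would matter for a narrower claim about which step fails.

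The straightforward reading holds. **The substitution largely abolishes Pdr5p-mediated deoxynivalenol resistance, and reduced abundance does not explain the loss.** Its position makes impaired substrate recognition or transport the likely cause, although these measurements do not separate those mechanisms or show how other substrates are handled.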